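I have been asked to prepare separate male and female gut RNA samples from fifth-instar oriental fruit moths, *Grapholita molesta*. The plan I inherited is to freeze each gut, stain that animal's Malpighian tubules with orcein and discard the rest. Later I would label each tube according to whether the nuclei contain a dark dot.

Before discarding anything, I need to know what a missing dot would mean. In females of this species, the W body is clear in third instars but relatively small by the fifth, and in the related *Lobesia botrana* it can vanish. I could overlook it on an excellent slide and mix female RNA into a male sample.

Younger larvae would change the experiment, so I will look for testes or ovaries during each dissection. A consistent dot, however small, counts as female. Negatives without identified gonads stay out of both groups.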